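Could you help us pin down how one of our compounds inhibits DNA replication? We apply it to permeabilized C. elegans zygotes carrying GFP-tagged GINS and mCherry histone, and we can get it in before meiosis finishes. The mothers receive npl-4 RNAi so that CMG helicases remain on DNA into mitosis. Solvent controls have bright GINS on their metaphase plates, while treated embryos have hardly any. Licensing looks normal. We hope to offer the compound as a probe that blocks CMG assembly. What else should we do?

Blocking either the assembly or the activation of CMG can leave metaphase chromosomes without GINS, even when unloading is prevented. Your compound could be doing either. The two look different just after meiosis II, when a lack of DNA unwinding keeps the chromosomes condensed and makes bound proteins easy to see.

1. Omit npl-4 RNAi, and dose early enough for the compound to act before meiosis II ends.
2. Prepare three solvent-treated references: normal embryos, cdc-45 RNAi for defective assembly, and mcm-10 deletion for delayed activation.
3. Record the female pronucleus, next to the polar body, from meiotic exit until its chromosomes disperse. By pronuclear migration you will have missed the window.
4. Compare decondensation time and the ratio of chromosomal to nucleoplasmic GINS with those references.

Prolonged condensation without bound GINS supports your assembly label, as long as nuclear GINS is normal. Prolonged condensation with persistent GINS suggests an activation inhibitor, which you should follow up by confirming bound CDC-45. Reduced EdU incorporation cannot decide the matter, since both kinds of inhibitor would lower it.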